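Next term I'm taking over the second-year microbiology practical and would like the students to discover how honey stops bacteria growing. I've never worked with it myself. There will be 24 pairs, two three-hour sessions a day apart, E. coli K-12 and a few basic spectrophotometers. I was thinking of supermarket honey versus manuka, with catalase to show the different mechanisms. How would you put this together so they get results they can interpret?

Your design works, but supermarket honey often has little peroxide activity. Add a raw honey that you've pretested, plus a sugar control (40% fructose, 35% glucose by weight), and choose manuka rated MGO 500 or above.

In session one, give each pair one of the four, making six replicates. They prepare 3 mL LB cultures at 0, 5, 10, 20 and 30% w/v, with and without fresh catalase (about 1,000 U/mL), inoculate to 5 × 10^5 CFU/mL and shake overnight at 37 °C.

In session two, they read OD600 against matching uninoculated blanks and pool results. Expect catalase to rescue growth in raw honey but barely in manuka, with sugar inhibiting only at high concentrations. Slight rescue in manuka needn't mean it makes peroxide, as catalase may also weaken inhibition by its methylglyoxal (MGO).

Pilot with the actual jars, keep those data as backup, and dilute honey on the day.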